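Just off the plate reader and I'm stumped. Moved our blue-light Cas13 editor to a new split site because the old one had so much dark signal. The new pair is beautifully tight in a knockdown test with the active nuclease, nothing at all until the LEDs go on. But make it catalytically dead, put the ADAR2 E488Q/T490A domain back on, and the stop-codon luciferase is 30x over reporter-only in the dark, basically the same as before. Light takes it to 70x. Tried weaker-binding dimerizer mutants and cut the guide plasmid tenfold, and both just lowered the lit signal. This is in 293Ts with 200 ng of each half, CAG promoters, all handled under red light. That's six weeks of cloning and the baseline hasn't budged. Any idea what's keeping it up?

Most likely the deaminase is editing the reporter on its own. It stays fully active on its Cas13 half, so tightening the split can't switch it off. E488Q/T490A is hyperactive despite the T490A, and when overexpressed it can restore a stop-codon reporter without any guide. That fits a baseline indifferent to split site, dimerizer affinity and guide dose, and your new pair is probably fine.

Run one dark plate comparing the full system, the ADAR half alone with and without guide, guide alone, and reporter alone. If the ADAR half without guide gives about 30x, you have your answer. The guide probably adds little. If it adds a lot, tile spacer lengths and mismatch positions, lit and dark, since simply shortening the spacer can cost lit signal.

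I'd try these fixes in order:

1. Compare wild-type ADAR2 and a more specific deaminase, such as E488Q/T375G, with yours at matched expression, accepting some loss of lit signal. Choose the best lit-to-dark ratio (yours is about 2.3) that still gives enough editing.
2. While those are cloning, cut the ADAR half to 50, 20, 5 and 2 ng on the control plate, with a lit duplicate, holding its partner and total DNA constant. Free editing may fall faster than targeted editing, so check whether the ratio improves. A weaker promoter can then lock that in.
3. Check whether the stop codon sits in a hairpin, and disrupt it or test an endogenous target, since the reporter may be an unusually good substrate.

If the window stays narrow, split the deaminase itself across the light-induced dimer, so catalysis also requires light.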